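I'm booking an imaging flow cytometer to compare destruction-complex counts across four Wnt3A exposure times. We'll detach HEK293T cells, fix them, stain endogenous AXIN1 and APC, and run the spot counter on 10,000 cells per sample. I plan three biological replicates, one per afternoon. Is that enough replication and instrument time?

All your replicates share one cell background, including its built-in viral proteins. If one of those clusters your markers, the error recurs in every sample, and more cells only make the wrong count more precise.

In HEK293, adenoviral E1B-55k can bundle native AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear body, and HEK293T has similar bodies. I suspect that a cytometer would count these readily and miss smaller complexes, giving you a time course of aggregates. Visibility is inconsistent between labs, so find out before booking.

Schedule a confocal pilot with an E1B-55k co-stain, examining at least 100 cells. Classify spots by overlap with its hole-filled three-dimensional mask, because neither size nor nearness to the nucleus settles their identity. If the bodies are present, carry that stain onto the cytometer, check its classification against the confocal images, and report associated spots separately.

Three replicates are a reasonable start, but allow time in each for two independent E1B-55k siRNAs and a control, begun about 72 hours earlier and verified by immunoblot. Reserve a further session to confirm the time course in a WNT-responsive line lacking E1B-55k.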